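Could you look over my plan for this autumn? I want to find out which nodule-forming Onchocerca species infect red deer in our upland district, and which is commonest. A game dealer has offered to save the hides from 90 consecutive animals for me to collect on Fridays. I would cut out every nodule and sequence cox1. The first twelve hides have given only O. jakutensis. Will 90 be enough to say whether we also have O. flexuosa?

No number of hides will settle that. Skinning takes O. jakutensis nodules off with the hide, but leaves most O. flexuosa nodules in the fascia of the back muscles. Your results could look the same even if O. flexuosa were common, so the essential change is to examine carcasses too.

1. Replace Friday collection with visits during skinning, before trimming. Keep taking consecutive deer, and tag each hide to match its carcass.
2. Search the inner hide, especially the lower back and thighs, then the carcass fascia from shoulder blades to sacrum and over the thighs.
3. Label nodules by animal, surface and body region. Identify worms from both surfaces by morphology and cox1, since position alone is unreliable.
4. Tabulate species against surface, and calculate each prevalence among deer whose relevant tissue was searched.

For your first twelve animals, mark the carcasses as unexamined. Report the proportion with confirmed O. jakutensis, and leave all twelve out of the O. flexuosa denominator. Decide which species is commonest from the fully examined deer.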